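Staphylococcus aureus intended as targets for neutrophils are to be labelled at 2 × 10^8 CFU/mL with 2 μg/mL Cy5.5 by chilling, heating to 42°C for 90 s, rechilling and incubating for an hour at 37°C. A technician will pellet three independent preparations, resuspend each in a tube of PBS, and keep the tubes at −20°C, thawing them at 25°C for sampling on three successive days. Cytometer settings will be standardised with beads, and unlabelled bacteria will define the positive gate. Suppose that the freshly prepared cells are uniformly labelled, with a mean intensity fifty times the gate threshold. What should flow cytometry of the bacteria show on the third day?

Nearly all the bacteria should still be Cy5.5-positive on the third day in all three preparations, forming a bright population well clear of the unlabelled control. Mean intensity may be similar to the starting value or somewhat lower.

Three rounds of freezing and thawing raise the question of dye loss, but a typical cell would have to lose about 98% of its signal to fall below the gate. Cy5.5 is stable over a few days at −20°C with ordinary protection from light, and brief thaws at 25°C should not destroy it. Freezing in PBS can injure membranes and reduce colony counts, but the thick wall of S. aureus keeps most cells intact as particles, and they need not be alive to fluoresce. Even if half the dye leaked away, the mean would remain twenty-five times the threshold.

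Because the beads keep measurements comparable between days, any modest dimming will appear as a small leftward shift of the peak, with the percentage positive essentially unchanged.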